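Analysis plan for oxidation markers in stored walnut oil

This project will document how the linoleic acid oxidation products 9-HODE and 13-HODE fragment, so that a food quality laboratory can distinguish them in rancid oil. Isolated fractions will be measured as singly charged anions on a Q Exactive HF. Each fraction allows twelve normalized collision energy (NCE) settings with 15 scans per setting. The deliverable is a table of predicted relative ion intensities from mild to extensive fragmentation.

The customary design would step evenly upward from NCE 10 and fit one curve through everything. We will avoid it because oxidized fatty acids on this instrument often give a constant pattern up to about 18. The lowest steps would consume material while adding a flat segment that can pull the fit out of shape.

Support for that figure is limited to one instrument and compound family, so each fraction will start with a check at 10, 18 and 20. Where 10 and 18 match within scan variability and 20 departs, the other nine settings will be 19, 21, 22, 24, 26, 29, 33, 40 and 50. A mismatch between 10 and 18 will redirect some settings into that interval. A match at all three will move the closely spaced settings higher.

Ions will be extracted within 5 ppm, normalized to the scan total, and modeled individually without the data below the plateau's end. Residuals will be examined for trends at both extremes. Tabulated predictions will begin above the plateau, which will be represented by its measured spectrum alone.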